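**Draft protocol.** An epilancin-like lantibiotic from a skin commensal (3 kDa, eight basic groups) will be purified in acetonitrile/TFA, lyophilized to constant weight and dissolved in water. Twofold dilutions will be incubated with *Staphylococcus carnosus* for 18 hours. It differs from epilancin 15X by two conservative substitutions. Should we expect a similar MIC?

**Comments.** Acetonitrile carryover might worry some readers, but drying to constant weight takes care of it.

An eluent component that forms a salt with the product is another matter, because it outlasts drying and may alter the product's performance without harming cells itself. Your eight basic groups will retain trifluoroacetate, which makes 15X appear much less potent through an unidentified mechanism. I suspect that your MIC will also come out high, and the substitutions will be wrongly blamed. Exchange the counterion first, and test that suspicion:

1. Keep back a small untreated portion.
2. Dissolve the remainder in 2 mM HCl, at 3 mL per mg.
3. Freeze in liquid nitrogen and lyophilize overnight.
4. Repeat the acid addition and drying at least twice.
5. Only now dissolve in sterile water, and measure the concentration.
6. Assay both salts in replicate at equal molarity, treating a single twofold difference as normal variation.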